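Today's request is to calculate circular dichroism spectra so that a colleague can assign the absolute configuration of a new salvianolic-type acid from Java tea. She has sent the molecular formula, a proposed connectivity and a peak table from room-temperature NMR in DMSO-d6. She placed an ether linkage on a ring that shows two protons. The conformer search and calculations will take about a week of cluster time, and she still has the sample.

My calculations need the right connectivity, and her C–H count is only a minimum. These acids can lose aromatic and oxymethine signals to broadening while everything else stays sharp, so that ring may have a third proton. I will ask her to add a few microlitres of D2O to the tube and recount, including any broad newcomers. If signals are still missing, she should run HSQC and HMBC warm, around 328 K. The precedent is slim, so we will check the outcome against her formula. We will settle the ring substitution after that, and then I will compute.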